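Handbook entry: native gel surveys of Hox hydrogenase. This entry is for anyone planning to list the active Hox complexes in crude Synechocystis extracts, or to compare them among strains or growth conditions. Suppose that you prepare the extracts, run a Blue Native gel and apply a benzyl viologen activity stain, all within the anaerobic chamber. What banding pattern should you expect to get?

Bands form where hydrogenase in the gel takes electrons from hydrogen and reduces the viologen to its colored state. The pattern therefore records what reacts under your staining conditions.

In the chamber, expect prominent bands near 165 and 140 kDa. A third, near 210 kDa, stains under 100% H2 but not with benzyl viologen under 3.6% H2. Scarce hydrogen is the probable cause, though this is not established. For a survey, proceed as follows.

1. Keep extracts anoxic. After 30 minutes of shaking in air, the 210 kDa band is lost even under pure hydrogen.
2. Run an anoxic gel with 1 mM DTT, loading three equal sets of lanes from the same extracts. This excludes extract and load as reasons for differences.
3. Include a hox deletion strain, because a band missing from that strain is real Hox activity.
4. Stain one set with 1 mM methyl viologen under 100% H2, which displays the major forms. Hydrogen is flammable, so use a sealed vessel flushed at a safely vented station.
5. Stain another with 1 mM benzyl viologen under 100% H2, since this reveals several faint bands too.
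6. Stain the last with 1 mM benzyl viologen in chamber gas for the same time, and photograph all three. If the two benzyl viologen patterns agree, chamber gas suffices for that extract and dye.
7. Leave the chamber piece longer. Any band that catches up was merely slow to stain.
8. Move that piece into 100% H2. A band that appears only now was present but needed the richer gas, while one missing under both gases needs another explanation.

Use the chamber stain alone to show that Hox is active. Whenever you intend to report a form as absent, carry out the full procedure.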